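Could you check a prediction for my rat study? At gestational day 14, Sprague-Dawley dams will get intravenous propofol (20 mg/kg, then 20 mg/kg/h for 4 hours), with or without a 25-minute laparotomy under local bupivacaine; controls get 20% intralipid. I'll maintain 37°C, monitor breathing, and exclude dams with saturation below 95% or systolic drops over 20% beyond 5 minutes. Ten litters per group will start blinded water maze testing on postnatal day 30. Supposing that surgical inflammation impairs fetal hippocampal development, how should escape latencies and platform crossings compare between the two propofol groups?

The water maze relies on the hippocampus to locate a hidden platform from room cues. As rats learn, their escape latencies fall, and when the platform is removed, those that remember it cross its former position more often. Your two propofol groups share the same anaesthetic regimen, so their comparison shows what surgery adds.

Surgery could also harm fetuses through maternal hypoxia, hypotension or cooling, but your temperature control and exclusion limits make those unlikely explanations for a difference.

On your assumption, offspring from the propofol plus laparotomy group should have longer escape latencies and fewer platform crossings than those from the propofol-only group. Both groups will probably start with similar latencies and improve, with the gap opening over training as the surgery group learns more slowly. That ordering should hold whether or not propofol alone causes a modest deficit relative to intralipid. The size of the gap can't be predicted from the design, and you should test it with the litter as the unit, giving ten per group.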